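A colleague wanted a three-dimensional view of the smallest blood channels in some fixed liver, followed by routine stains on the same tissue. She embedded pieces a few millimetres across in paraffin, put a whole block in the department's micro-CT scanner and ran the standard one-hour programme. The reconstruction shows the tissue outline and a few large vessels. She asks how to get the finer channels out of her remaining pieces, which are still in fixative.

That quick scan cannot settle whether wax will work, because tissue and paraffin contrast weakly. She should pilot narrow, unstained paraffin cores with long scans, drift correction and phase retrieval, checking against stained sections. Cellular detail is possible, but laboratories get mixed results and liver can be difficult.

If contrast stays inadequate, she should freeze-dry fixed, unstained pieces and scan them dry, so that air outlines the channels. Rehydration and paraffin embedding afterwards still allow H&E and immunostaining. Architecture largely survives, though only about 30% of the volume may remain. Evidence is limited, so she should verify shrinkage and staining on spares.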